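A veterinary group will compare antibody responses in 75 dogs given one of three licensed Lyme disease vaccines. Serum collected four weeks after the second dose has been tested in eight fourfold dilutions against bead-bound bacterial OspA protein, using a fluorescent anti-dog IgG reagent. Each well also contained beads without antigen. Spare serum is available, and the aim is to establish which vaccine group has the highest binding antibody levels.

Polyclonal samples tested on beads can reach plateaus that differ by orders of magnitude, and those heights can carry information about how much antibody is present. An EC50 fitted to each dog would omit this information and could make a vaccine that yields uniformly low curves appear as good as the others.

We will therefore inspect superimposed curves in their original units before unblinding. If the maxima vary widely, the primary outcome will be area under the curve. After subtracting the antigen-free signal, we will average each pair of neighboring readings, multiply by log10(4) and sum the seven intervals. All dogs will contribute the same dilutions, and no common maximum will be imposed. EC50 will be used only if the curves share a plateau and differ mainly in horizontal position.

The basis for this approach is limited experience with viral antigens, so its transfer to canine OspA responses needs checking. Spare sera covering the response range will undergo an independent quantitative ELISA, and both readouts will be assessed against it with plots and Spearman coefficients.

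Vaccine groups will be compared by a Kruskal-Wallis test. Area ratios will not be presented as concentration ratios.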